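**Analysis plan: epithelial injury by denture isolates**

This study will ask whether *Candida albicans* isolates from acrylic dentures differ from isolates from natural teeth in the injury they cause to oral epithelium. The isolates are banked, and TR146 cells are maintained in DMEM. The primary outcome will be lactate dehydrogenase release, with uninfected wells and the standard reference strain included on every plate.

Groups will be compared only after the infection medium is validated. Serum-free DMEM supports reference-strain damage but leaves most vaginal isolates poorly filamentous and apparently harmless. Whether oral isolates behave likewise is uncertain.

We will therefore pilot several in serum-free, phenol red-free RPMI-1640 alongside serum-free DMEM, at one yeast per 100 epithelial cells for 24 hours. We will adopt RPMI if uninfected monolayers remain healthy and clinical isolates form hyphae and reproducibly exceed background. A response from the reference alone will not qualify either medium. Damage will equal 100 × (isolate − uninfected)/(reference − uninfected).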